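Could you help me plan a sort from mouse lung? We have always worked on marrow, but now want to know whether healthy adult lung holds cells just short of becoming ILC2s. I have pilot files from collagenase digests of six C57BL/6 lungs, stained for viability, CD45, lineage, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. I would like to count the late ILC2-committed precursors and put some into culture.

Most people would start with α4β7⁺ progenitors and then choose IL18Rα-low cells as the committed ones. Both choices discard the target in mouse marrow. There, α4β7 falls as IL17RB appears, while IL18Rα persists through commitment and disappears only after ST2 is expressed. Lung has a similar population, but its identity is less certain, so run marrow alongside it.

1. Gate live, single CD45⁺ cells. Exclude CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. Take CD127⁺ CD135⁻ cells, keeping every level of α4β7. This choice matters most for recovery.
3. Select ST2⁻ IL18Rα⁺ cells. Record CD25 without gating on it, since some ILC2s lack it and would pass as precursors.
4. Plot PD-1 against IL17RB. Count and collect the PD-1⁻ IL17RB⁺ cells as your candidate late precursors. In marrow, PD-1⁺ IL17RB⁻ cells are uncommitted ILC progenitors (ILCPs), and double positives are early committed precursors.
5. Place boundaries with fluorescence-minus-one controls for each tissue. ILCPs provide the positive reference for PD-1 and IL18Rα, and ILC2s provide it for ST2 and IL17RB.
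6. Overlay α4β7 for the three fractions. In marrow it should be high on ILCPs and low on late precursors. Before adding any gate, backgate to see what it would cost.
7. Stain a separate aliquot to confirm that T-bet and RORγt are absent. GATA3 cannot settle the stage, because it is already high in ILCPs and dips somewhat in late precursors.
8. Culture the sorted cells on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF for five days. Most progeny of true late precursors should be CD25⁺ ICOS-high ILC2s.

The evidence for this stage order is limited, so call the lung cells presumptive while you validate them. Showing that individual cells are committed would require clonal assays.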